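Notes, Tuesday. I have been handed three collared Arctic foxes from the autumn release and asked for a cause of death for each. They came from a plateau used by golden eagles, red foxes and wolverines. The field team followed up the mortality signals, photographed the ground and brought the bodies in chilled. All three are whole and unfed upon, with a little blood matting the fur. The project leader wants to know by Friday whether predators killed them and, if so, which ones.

The usual approach is to skin the body and identify the killer from wounds that bled. Its flaw is that the wounded tissue has to be there. Eagles and corvids can strip a fox within hours, so eagle kills tend to be undercounted. With remains like that, my best surviving clue might be feathers in the mouth, left when the fox bit back, and I would need them identified to support a probable assignment.

Does that apply to these three? Nothing has fed on them. Any wounds a predator made are still in place, so an ordinary necropsy is the right tool. My order of work will be as follows.

1. I will weigh and photograph each fox and make the normal external examination, including eyes, nose and mouth.
2. I will part the bloodied fur and swab wound margins for predator DNA before cutting, changing gloves and instruments between animals.
3. I will skin the whole body and examine both the inside of the pelt and the muscle, taking care over the throat, nape, shoulders and chest.
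4. I will note which injuries have bled into the surrounding tissue, since that shows they happened in life.
5. I will measure the punctures. Paired canine marks with crushing indicate a mammal. Talon wounds with hemorrhage indicate an eagle, whether or not the skull is damaged.
6. I will open the chest and abdomen, follow the wound tracks, assess fat stores and sample any abnormal organs.
7. I will compare my findings with the tracks and disturbed ground in the field photographs.

If a fox has no injuries from before death, I can take that at face value and pursue disease, starvation or other causes. Friday's report will rest on the wounds, with DNA results to follow.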